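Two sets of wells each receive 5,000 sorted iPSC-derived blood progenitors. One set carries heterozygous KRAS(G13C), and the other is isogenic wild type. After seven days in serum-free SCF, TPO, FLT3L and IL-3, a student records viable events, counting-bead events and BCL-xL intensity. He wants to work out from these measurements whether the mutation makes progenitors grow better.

With average division rate b and death rate d, yield is N = N₀ × exp[(b − d)t]. Equal seeding therefore gives a mutant-to-wild-type ratio R = exp[(Δb − Δd)t], where Δ means mutant minus wild type.

Both differences depend on cytokines. Mutants cycle more and die less in SCF plus FLT3L, but IL-3 drives R below one, so one cocktail cannot answer him. BCL-xL, measured among survivors, does not estimate d.

He must therefore measure R, EdU incorporation and death in SCF plus FLT3L with and without IL-3, alongside his cocktail. Other laboratories' findings vary, so he should verify the switch across differentiations.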